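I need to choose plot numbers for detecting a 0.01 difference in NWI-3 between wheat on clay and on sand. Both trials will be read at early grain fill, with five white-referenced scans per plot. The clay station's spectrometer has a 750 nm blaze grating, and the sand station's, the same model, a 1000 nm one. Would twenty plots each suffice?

A power calculation would use scatter within each setup, which omits any bias common to its readings. Vesicle fusion assays have this trouble: replicates agree, yet swapping which vesicles carry the dyes can change the signal greatly. My gratings, like those labels, never vary among replicates. Extra plots could make me confident of a soil effect that is really optical, in either direction.

Different optics can offset a 970 nm index despite the white panel, so no plot number suffices alone. I'll first have both units read the same wet and dry plots simultaneously, correct by the mean difference (or Deming regression if it trends), and verify on held-out plots. Then I'll choose numbers that bring sampling and calibration uncertainty together well below 0.01.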